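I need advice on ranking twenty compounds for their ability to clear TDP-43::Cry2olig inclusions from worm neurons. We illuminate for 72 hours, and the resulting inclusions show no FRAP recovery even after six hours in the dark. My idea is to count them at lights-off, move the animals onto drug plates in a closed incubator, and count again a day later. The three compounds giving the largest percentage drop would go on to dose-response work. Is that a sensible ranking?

An inactive compound could score almost perfectly. Despite their early immobility, these inclusions can dissolve unaided after roughly twelve dark hours, and fluorescence eventually becomes mostly nuclear again. FRAP is too brief to reveal that.

First establish their lifetime on vehicle plates, because not every lab sees the same reversal. Image a different plate at 0, 1, 6, 12, 16 and 24 hours. Subtract age-matched unilluminated counts and divide by the corrected starting count. Screen at the latest time when that fraction is still near one, ranking each compound against simultaneous vehicle controls.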